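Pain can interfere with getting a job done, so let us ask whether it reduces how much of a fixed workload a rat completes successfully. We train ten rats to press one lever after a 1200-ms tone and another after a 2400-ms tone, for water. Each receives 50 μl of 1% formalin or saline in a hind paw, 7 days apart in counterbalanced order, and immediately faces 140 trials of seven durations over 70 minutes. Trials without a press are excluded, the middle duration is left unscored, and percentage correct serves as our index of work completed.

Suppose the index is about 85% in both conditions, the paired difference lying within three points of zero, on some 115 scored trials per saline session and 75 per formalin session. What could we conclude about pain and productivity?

I first want to check what the 85% is a percentage of. The workload is fixed at 140 trials, and if the seven durations are equally frequent, removing the middle one leaves 120 that can be scored. The index, though, divides only by those the rat answered. A rat that answered twenty and got seventeen right would score just as well as one that worked all session.

How much does that matter here? With saline, 85% of 115 is about 98 correct responses. With formalin, 85% of 75 is about 64. Out of the 120 available, that is roughly 81% against 53%. Omissions rise from about 5 to about 45, and a three-point difference in accuracy would be worth only two or three correct responses, against a gap of 34. The exclusion has removed almost exactly the thing I wanted to measure.

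I also wonder whether the skipped trials were the most painful ones. Formalin produces an early burst of pain, a lull and a longer second phase, all within this session, so the answered trials may well come disproportionately from the easier periods. That limits any claim that timing is unaffected during peak pain, and plotting omissions against time would help. It cannot rescue the productivity result, however, because a skipped trial is unfinished work whatever the reason. The rat might be licking its paw, moving less or caring less about water, and these totals don't separate those routes.

I would conclude that formalin pain cut successfully completed work by about a third, or roughly 28 percentage points of the scorable workload, while accuracy on attempted trials stayed about the same. I would report correct responses out of all 120 scorable trials as the productivity measure, paired within each rat, with response rate and accuracy shown separately.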